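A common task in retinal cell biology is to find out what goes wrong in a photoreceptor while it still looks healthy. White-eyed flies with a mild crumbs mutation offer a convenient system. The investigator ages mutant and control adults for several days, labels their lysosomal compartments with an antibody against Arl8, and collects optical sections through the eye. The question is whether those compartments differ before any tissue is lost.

The usual precaution is to house unpigmented flies at a few hundred lux, but this probably hides the defect, which depends on light. Even normal Arl8 rows in controls form reliably only with bright days. Instead, give five days at 2,100–2,500 lux, alternating 12 hours on and 12 off. This mutant tolerates ten such days, whereas continuous illumination erases the difference. Verify the control rows, and check rhabdomeres with phalloidin.

These settings rest on one allele, so pilot others separately. Some mutants deteriorate under cycles of 1,200–2,000 lux, while some reveal other endolysosomal defects in room light.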